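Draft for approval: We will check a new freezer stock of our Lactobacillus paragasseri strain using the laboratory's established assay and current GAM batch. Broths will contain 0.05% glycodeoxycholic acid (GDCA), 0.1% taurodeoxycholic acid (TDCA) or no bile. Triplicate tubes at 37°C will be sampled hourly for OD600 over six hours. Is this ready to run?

Comments: Repeated withdrawals only work while a medium stays fluid, and one that sets partway through gives meaningless readings. GAM cultures can do this, for unknown reasons, with GDCA at 0.1%. This draft uses half that, the level that permits six hours of sampling, with a familiar strain and batch. TDCA shares GDCA's deoxycholate core but remains usable at 0.1%. Go ahead as written.

1. Prepare GDCA at 0.05% and TDCA at 0.1%, with matching cell-free blanks.
2. Inoculate all culture tubes equally and read hourly for six hours.
3. Report each blank-corrected OD600 as a percentage of the bile-free control at that hour.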